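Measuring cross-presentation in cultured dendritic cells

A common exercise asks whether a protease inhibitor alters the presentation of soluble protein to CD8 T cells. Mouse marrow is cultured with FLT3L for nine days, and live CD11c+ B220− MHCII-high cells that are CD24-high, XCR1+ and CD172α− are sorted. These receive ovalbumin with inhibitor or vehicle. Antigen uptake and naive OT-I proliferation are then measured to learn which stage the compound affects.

Before linking uptake to priming, consider whether the same cells perform both. In FLT3L cultures, this fails in the CD24-low CD172α+ cDC2 gate, where CD115+ CX3CR1+ precursors capture much of the antigen while cDC2s do the priming. The cells here are XCR1+ CD172α− cDC1s, so the sort has already left those precursors behind.

Analyse the sorted population in the ordinary way. Correct uptake with a 4°C control, wash out the inhibitor, and titrate matched numbers of viable DCs against OT-I cells. Include peptide-pulsed controls to distinguish impaired processing from generally weakened stimulation.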